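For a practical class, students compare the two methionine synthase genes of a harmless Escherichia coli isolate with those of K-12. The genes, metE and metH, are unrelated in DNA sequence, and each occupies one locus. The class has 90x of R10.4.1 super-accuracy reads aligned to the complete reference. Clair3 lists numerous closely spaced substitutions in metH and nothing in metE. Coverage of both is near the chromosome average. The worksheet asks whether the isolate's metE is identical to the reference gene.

**1. Under what conditions can a well-covered gene have real SNPs that never reach the variant file?**

One route requires a long repeated sequence that also differs from the reference at many closely spaced sites. A read from one copy may then fit the other copy better and be aligned there. The resulting pileup contains competing bases, and a haploid caller can miss the true one. Because reads can move in both directions, depth need not change. Such a locus calls for allele fractions, a second pass with Medaka, and a consensus from flank-anchored reads or an assembly.

**2. Do two methionine synthase genes create those conditions?**

They do not. The enzymes make the same product, but an aligner compares nucleotides, and these genes are unrelated in sequence. A metH read cannot pass for a metE read, even with numerous substitutions. Each gene has one locus, so neither has a duplicate to contribute competing bases. The students can interpret the calls as they would for any other unique gene.

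**3. How should the class reach and state its answer?**

First, take the metE coordinates from the annotation of the exact reference used for mapping, so that the correct interval is examined.

Second, confirm that Clair3 was run with haploid settings and a model suited to the reads.

Third, run `samtools depth -a` over the interval and check that every position is covered, since an average can conceal a gap.

Fourth, search the unfiltered variant file over the same coordinates, including indels and low-quality records, and glance at the alignment for clipping that might mark a large insertion.

If these routine checks are clean, the answer is that metE is identical to the K-12 gene across its full length. The substitutions in metH are reported separately and do not weaken that conclusion.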